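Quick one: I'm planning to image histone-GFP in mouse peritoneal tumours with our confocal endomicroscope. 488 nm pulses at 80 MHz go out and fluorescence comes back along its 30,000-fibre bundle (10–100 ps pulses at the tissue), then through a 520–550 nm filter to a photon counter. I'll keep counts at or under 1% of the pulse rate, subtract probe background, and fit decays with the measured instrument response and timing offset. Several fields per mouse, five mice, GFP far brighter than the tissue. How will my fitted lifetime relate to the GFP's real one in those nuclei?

Let's put the GFP decay, roughly 2.4 ns, beside what the fibre does to timing. Pulses of 10–100 ps are short by comparison, and that broadening is included in our measured response. What might not cancel is colour, since a response recorded at 488 nm travels differently from green emission. Over a few metres of silica, that gives a delay of roughly tens of picoseconds, which our timing offset absorbs. The remaining spread across the filter band and between cores is probably similar or smaller. We would need uncorrected errors of a hundred picoseconds or more to shift the lifetime by several percent.

Next, we have background from the bundle itself. This arises mostly as the excitation light travels outwards, so it changes little when we touch tissue and should subtract well at matched power. Tissue autofluorescence isn't removed that way, but our GFP is far brighter.

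Finally, counting at 1% of the pulse rate keeps pile-up bias below about 1%, and the 12.5 ns period spans about five lifetimes, leaving little carry-over.

We should therefore recover the real GFP lifetime in those nuclei to within a few percent, roughly 0.1 ns or better, with no substantial bias or false spatial pattern from the bundle.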